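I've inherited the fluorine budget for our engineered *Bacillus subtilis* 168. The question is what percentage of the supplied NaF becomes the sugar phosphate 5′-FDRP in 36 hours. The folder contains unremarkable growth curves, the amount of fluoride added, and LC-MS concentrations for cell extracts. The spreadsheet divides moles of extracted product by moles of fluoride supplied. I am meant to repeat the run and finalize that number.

That numerator assumes everything stays in the cells. I would have guessed so from the phosphate, but in fluoride-fed *Pseudomonas putida* this compound is mostly outside. Its membranes can be damaged even with ordinary growth, though export hasn't been excluded. I don't know whether *Bacillus* behaves alike, and these curves can't tell me.

Above all, then, I need the supernatant, with standards reaching below micromolar levels. I'll collect it alongside washes and pellets before dosing and at 2, 24, and 36 hours. Spikes added before processing will give me recoveries.

Each fraction contributes concentration times volume over recovery, scaled to the whole flask. With one fluorine per molecule, conversion is 100 times the summed moles of product over moles of fluoride supplied. Supernatant over the sum tells me the share outside.

I'll also compare density-normalized propidium iodide staining at 24 hours in producer and parent, using NaF, matched NaCl, and no salt. Extra staining only with NaF would implicate fluoride without proving how any product escaped.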